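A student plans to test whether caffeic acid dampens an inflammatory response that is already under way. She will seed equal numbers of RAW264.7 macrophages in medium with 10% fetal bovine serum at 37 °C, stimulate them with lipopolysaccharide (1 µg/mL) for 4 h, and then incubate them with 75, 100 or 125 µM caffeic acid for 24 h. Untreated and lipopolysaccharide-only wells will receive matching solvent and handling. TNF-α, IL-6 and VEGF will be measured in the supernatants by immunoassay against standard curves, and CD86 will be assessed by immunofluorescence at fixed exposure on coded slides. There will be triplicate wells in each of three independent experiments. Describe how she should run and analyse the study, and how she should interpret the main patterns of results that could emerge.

I first wonder about cytokine released before treatment. Four hours of lipopolysaccharide produces substantial TNF-α, which could mask later suppression if left in the well. Replacing the medium in every group at that point, with lipopolysaccharide maintained in all stimulated wells, deals with this.

Could fewer cells mimic suppression? Caffeic acid can oxidise in medium and generate peroxide, but halving cytokines this way would take roughly half the cells being lost or disabled. That seems unlikely at these doses with serum, and endpoint viable counts would show it. I'd avoid MTT, which caffeic acid can reduce directly.

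I'd therefore proceed with fresh caffeic acid, dilute supernatants into each standard curve's range, and measure background-subtracted CD86 per cell. I'd average the triplicates and compare each dose with lipopolysaccharide alone, using Dunnett's test with experiment as a block (n = 3). Provided stimulation worked, lower TNF-α, IL-6 and CD86 with preserved cell numbers would show dampening of an established response, although this narrow range may show little dose trend. IL-6 falling alone would suggest partial inhibition or reflect its later production. VEGF could move independently and wouldn't establish a repair phenotype. Decreases tracking cell loss would suggest toxicity, and no change would mean no detectable effect with this timing and dose range.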